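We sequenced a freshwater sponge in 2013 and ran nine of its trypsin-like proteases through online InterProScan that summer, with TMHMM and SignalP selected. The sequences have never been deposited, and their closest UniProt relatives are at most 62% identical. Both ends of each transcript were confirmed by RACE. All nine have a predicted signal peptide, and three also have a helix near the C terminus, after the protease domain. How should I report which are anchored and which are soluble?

Most people would read the assignments straight from the output, and here that is the right approach. The web service of that period could leave out transmembrane predictions when a query exactly matched a UniProt entry, reportedly for licensing reasons. Your proteins were undeposited and reach only 62% identity, so they would have been calculated afresh. There is no reason to alter residues or repeat the search on that account.

Report the three proteins with a C-terminal helix as predicted membrane-anchored. A helix in that position, beyond the catalytic domain, is consistent with an enzyme tethered by its tail.

Report the other six as predicted soluble and probably secreted. Your RACE data address the concern that an incomplete transcript has lost its anchor. Any N-terminal helix call that coincides with the cleavable signal peptide should not be counted as a separate anchor.

In your table, give the coordinates of each signal peptide, protease domain and helix. State the search date and applications in the methods, and make clear that the locations are predictions.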